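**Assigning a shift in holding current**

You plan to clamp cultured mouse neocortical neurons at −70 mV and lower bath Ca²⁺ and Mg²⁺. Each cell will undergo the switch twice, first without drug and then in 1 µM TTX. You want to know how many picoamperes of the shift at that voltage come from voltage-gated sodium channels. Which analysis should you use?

Most people would first subtract the response in TTX from the response without it, and here that is correct.

Trouble arises when the Gd³⁺-sensitive response remaining in TTX is read as the size of NALCN. In these neurons it reverses near −60 mV, possibly because an outward current opposes NALCN, so its small size at rest cannot show that NALCN is small. That question requires recordings across voltages.

Your target, however, is the TTX-sensitive current. Whatever the TTX-resistant components are, they occur in both recordings and cancel.

1. Let the holding current settle in each solution, and average it over matching windows.
2. Calculate [I(low) − I(normal)] − [I(low, TTX) − I(normal, TTX)] for each cell.
3. Check that the seal stays stable, because a leak that changes between recordings will not cancel.

Expect voltage-gated sodium channels to account for roughly nine-tenths of the net shift. Stay at −70 mV and report the ordinary TTX subtraction.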